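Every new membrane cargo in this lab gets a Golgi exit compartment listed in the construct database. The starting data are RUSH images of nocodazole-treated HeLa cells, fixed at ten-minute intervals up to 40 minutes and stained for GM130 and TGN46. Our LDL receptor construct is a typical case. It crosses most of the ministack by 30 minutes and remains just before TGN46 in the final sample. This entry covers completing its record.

1. Enter "cis-to-trans progression, TGN passage likely but untested" for now. Incoming cis cargo and accumulated TGN cargo can average to a trans position, however many stacks you measure.

2. Repeat with cycloheximide and chase for at least 60 minutes, until the ER clears but Golgi signal persists. This is the priority, because influx probably causes the plateau. Look for movement past galactosyltransferase to TGN46.

3. Submit a 30-minute sample for immunogold EM, which separates pools that light merges. Orient at least 16 stacks with GM130 and record percentage gold in each cisterna and the tubulovesicular TGN. Twin cis and TGN peaks reveal a mixture.

4. Blot cells and medium over time for a soluble furin-cleavable reporter, because furin resides mainly in the TGN. Passage predicts mostly intact cellular protein and only cleaved secreted protein. Intact protein in medium may reflect lysis, incomplete cleavage or bypass, and cleavage can also occur after the Golgi.

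5. Record "traverses TGN" when all three tests agree. Check each construct yourself, since outcomes in other labs have been inconsistent.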